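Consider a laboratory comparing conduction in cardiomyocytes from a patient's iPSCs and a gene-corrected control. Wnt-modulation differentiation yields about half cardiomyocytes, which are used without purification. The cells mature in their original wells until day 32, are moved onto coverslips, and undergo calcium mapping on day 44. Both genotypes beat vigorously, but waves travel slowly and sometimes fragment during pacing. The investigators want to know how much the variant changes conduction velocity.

Maps like these can arise when unpurified cultures are dissociated after about day 20. Older cardiomyocytes tend to settle into poorly connected clusters, producing slow, broken waves regardless of genotype. Even twelve days of recovery may not repair this, so these maps cannot isolate the variant's effect. Age at dissociation matters separately from age at measurement.

Repeat the experiment with replating on days 12-18, once beating is coordinated. For example, dissociate both lines on day 15 with about 5 minutes of TrypLE at 37°C, and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. Leave them on those coverslips until day 44, which comfortably exceeds the minimum recovery of 10 days.

Before comparing genotypes, confirm that corrected sheets show 1:1 capture and unbroken wavefronts at 60 and 100 bpm. Check each line's velocity and maximum capture rate against its own undissociated wells of equal age.

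The age boundary is approximate and rests on limited evidence. For an unfamiliar line, replate on days 14, 18 and 24, then map at one common age.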